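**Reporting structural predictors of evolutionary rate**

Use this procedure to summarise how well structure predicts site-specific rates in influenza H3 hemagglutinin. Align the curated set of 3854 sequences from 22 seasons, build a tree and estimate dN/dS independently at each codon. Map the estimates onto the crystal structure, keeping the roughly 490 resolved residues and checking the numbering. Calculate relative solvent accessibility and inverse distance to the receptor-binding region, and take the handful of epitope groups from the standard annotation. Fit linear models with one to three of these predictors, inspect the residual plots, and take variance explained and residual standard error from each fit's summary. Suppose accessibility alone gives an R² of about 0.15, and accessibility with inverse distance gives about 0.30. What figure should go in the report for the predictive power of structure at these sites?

Report an R² of about 0.30: solvent accessibility and proximity to the receptor-binding region together explain about 30% of the variance in site-specific dN/dS, compared with about 15% for accessibility alone.

These values come from the same sites used to fit the models, which raises the question of overfitting. That becomes important when there are many parameters relative to observations, or when a model is picked from a large search. Here, two slopes and an intercept are fitted to roughly 490 sites, with only a few candidate predictors. Two useless predictors would yield an R² of about 2/489, or 0.004, by chance. The adjusted R² is 1 − 0.70 × 489/487, or about 0.297, and scoring randomly held-out sites should lower the figure by only roughly 0.01 to 0.02. This is far smaller than the 0.15 gained by adding distance.

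Give the figure with the number of sites, the two predictors and the residual standard error, noting that about 70% of the variance remains unexplained.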